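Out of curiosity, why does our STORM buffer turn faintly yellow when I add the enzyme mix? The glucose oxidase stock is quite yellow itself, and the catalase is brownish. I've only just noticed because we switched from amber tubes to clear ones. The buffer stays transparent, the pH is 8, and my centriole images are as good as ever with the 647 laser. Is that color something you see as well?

That faint yellow is normal, and it comes from the enzymes themselves. Glucose oxidase carries a flavin cofactor, FAD, which is yellow, and catalase contains heme, which makes it brownish. Diluted into the buffer, they leave a slight tint that your amber tubes were hiding. The yellow can also fade in a sealed sample, because the flavin is nearly colorless in its reduced form once the oxygen is used up.

Neither cofactor absorbs much at 647 nm, so with clear buffer, pH 8 and good centriole images, there is nothing to change. Clear tubes are fine for buffer mixed on the day. Just keep the enzyme stock cold and in a dark box, since flavins are light sensitive.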